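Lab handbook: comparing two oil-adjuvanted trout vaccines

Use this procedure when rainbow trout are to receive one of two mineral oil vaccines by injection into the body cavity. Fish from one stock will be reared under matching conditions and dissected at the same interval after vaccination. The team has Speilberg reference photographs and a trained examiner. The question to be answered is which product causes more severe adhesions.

1. Assign every fish a Speilberg score from 0 to 6, using the reference photographs. The scale mainly grades adhesions and works well for the prominent ones that follow mineral oil, so it measures what this comparison asks about.

2. Present the fish under codes and in mixed order, and open each in the same way. This keeps expectations and dissection technique from favouring either product.

3. Compare the score distributions, allowing for any grouping by tank. The grades are ordered categories, and tankmates share conditions.

4. Keep the score as the sole endpoint. It misleads when a low value is taken as an overall safety verdict. For example, trout can score low three weeks after water-based Aeromonas salmonicida bacterin despite pigment spots or, with CpG, abdominal fluid. Here the question is confined to adhesion severity, so separate pigment and fluid records are unnecessary.

5. Report the difference as one of adhesion severity, since that is what was measured, and state which vaccine, if either, scores higher.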